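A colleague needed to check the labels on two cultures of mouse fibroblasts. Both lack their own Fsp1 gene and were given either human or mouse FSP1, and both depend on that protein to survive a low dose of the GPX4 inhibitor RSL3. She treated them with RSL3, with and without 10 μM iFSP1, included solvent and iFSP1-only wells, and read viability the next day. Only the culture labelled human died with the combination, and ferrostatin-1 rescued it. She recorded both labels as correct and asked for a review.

Her conclusion is sound. Reading iFSP1 as a human-only inhibitor causes trouble when the test material is purified protein. In the NADH/resazurin assay, the compound inhibits mouse FSP1 with an IC50 of about 13 μM, against about 0.33 μM for human FSP1. A dose of 30 μM therefore suppresses both enzymes substantially. Such a test belongs near 2 μM, with limits taken from dose-response curves in the same assay.

She, however, measured the survival of intact cells, which is where the compound earned its reputation for specificity. At 10 μM it is expected to sensitize cells that rely on human FSP1 and spare those that rely on the mouse protein. There is no reason to lower her dose or to titrate purified enzymes first.

The ordinary controls are also in place. The RSL3-only wells show that both cultures tolerate that treatment, the iFSP1-only wells check for toxicity from the compound alone, and rescue by ferrostatin-1 supports ferroptosis as the cause of death. She can keep the labels and continue with her experiments.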